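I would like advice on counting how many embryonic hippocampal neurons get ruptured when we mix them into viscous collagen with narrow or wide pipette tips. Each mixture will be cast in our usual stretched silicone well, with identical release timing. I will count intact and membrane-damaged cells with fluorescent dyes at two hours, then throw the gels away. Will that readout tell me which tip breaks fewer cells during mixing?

Yes, it will. An early stain misleads when it is taken as evidence of lasting survival. After 30 minutes at room temperature at 50% stretch, followed by release, these neurons mostly look viable at two hours although few live to day 3. Your question concerns immediate rupture, however, and your gels are finished at two hours, so later death from any cause does not enter into it. Split one suspension between the tips, sample equivalent depths, and report the fraction intact at two hours. Use the stain as you planned.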